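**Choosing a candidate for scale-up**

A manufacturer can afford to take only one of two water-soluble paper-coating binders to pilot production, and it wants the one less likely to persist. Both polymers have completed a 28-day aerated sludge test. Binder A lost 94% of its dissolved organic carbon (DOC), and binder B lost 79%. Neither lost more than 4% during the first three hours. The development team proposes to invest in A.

These figures cannot yet rank the binders. A polymer whose fragments adhere to sludge can outscore one that microbes actually consume. The early sample offers no protection, since it reveals only rapid sorption of the starting material.

Compare the candidates by oxygen consumption, measuring DOC in the same vessels. Dose each into replicate sealed respirometer bottles containing washed sludge at 100–500 mg/L, with 2.5–4 mg solids for each milligram of test carbon. Provide CO₂ traps and sufficient air for both binder and sludge, and include blank, reference and toxicity bottles. After 28 days in the dark at a steady 22–25 °C, calculate:

Biodegradation (%) = 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.

Prefer a binder that reaches 60% and whose oxygen value lies within about 20 points of its DOC removal, a margin that biomass formation explains. Treat differences within replicate scatter as a tie. The procedure has not been ring-tested and cannot show that every constituent degrades, so test any suspect monomer before committing funds.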